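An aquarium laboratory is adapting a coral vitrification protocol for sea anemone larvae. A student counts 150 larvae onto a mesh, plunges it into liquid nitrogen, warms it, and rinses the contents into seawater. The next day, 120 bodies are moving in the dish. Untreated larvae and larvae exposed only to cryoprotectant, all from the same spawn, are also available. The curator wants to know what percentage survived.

**1. A quick answer of 80% could greatly overstate survival. Why, if the starting count is correct?**

The division assumes that each moving body is one original larva. Vitrified coral larvae can apparently break into pieces that look and swim like normal, smaller larvae, which can inflate recovery two- to threefold. The eye easily misses this, since a body with a third of the volume is still about 70% as long. The coral evidence is thin, and only measurement will show whether these anemones are affected.

**2. What should the student do before reporting a figure?**

She should keep the count made before cooling as N and film the dish 24 hours after warming, since early movers may die overnight. Her count, S, includes only normally shaped bodies swimming forward. Spinning, stationary and irregular bodies are excluded even if their cilia beat.

The essential step is measuring size. She should photograph about 100 randomly chosen swimmers, and as many from each same-age control, with a stage micrometer. Each goes into a shallow well in up to 1 µl of seawater, with the meniscus flattened to prevent magnification errors. She then fits an ellipse to each outline and calculates V = (4/3)πb²c, where b is half the major axis and c is half the minor axis. Finally, she compares volume histograms and medians.

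**3. How should she interpret and report the measurements?**

A strong downward shift suggests fragmentation, even with fewer than 150 bodies, because deaths can hide splitting. The cryoprotectant-only group helps reveal shrinkage unrelated to cooling and warming. She should report 100 × S/N alongside the treated-to-untreated median volume ratio. If sizes have shifted, the percentage is swimmer yield, an upper bound on whole-larva survival. Whether the small swimmers can settle requires a separate test.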